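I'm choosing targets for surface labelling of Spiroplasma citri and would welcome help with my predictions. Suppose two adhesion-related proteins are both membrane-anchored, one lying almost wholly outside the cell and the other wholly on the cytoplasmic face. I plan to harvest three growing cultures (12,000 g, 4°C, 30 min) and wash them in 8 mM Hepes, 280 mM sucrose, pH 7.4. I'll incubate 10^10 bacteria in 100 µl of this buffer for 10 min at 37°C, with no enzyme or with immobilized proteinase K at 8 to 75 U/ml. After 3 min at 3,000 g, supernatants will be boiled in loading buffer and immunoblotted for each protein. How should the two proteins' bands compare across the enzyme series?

The outward-facing protein's full-length band should weaken as proteinase K increases, perhaps disappearing at the higher doses. The cytoplasm-facing protein's band should stay about as strong as in the no-enzyme control, where both should be readily visible.

Spiroplasma has a single membrane and no cell wall, so external domains are exposed to the enzyme. Immobilized proteinase K cannot cross that membrane, and the roughly isotonic sucrose should keep the cells intact through a ten-minute digestion. The external protein may yield smaller bands at intermediate doses if the fragments retain the antibody's epitope. The dose at which it disappears will depend on its folding and accessibility.

Blotting the supernatant might seem to risk discarding both membrane proteins with the cells. However, 3 min at 3,000 g provides only about a fortieth of the sedimentation of your harvesting spin. It readily removes the enzyme beads while leaving much of the population of these very thin bacteria suspended, and any cell loss should be similar across tubes. You are therefore loading shaved cells, with the protease removed before the loading buffer exposes their contents.

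Load equal volumes and express each band relative to its own no-enzyme control for each of the three cultures. A falling external band beside a steady internal one supports choosing the outward-facing protein for surface labelling.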